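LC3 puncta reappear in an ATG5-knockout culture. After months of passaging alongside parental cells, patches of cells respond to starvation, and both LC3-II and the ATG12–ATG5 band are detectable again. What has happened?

Most likely, parental cells have contaminated the knockout culture. The ATG12–ATG5 band means ATG5 protein is back, and responsive patches suggest clonal growth from a few competent cells. Even a small growth advantage lets them expand over months. ATG5-independent autophagy would not restore either band.

The other serious possibility is that the line was never a pure null, and rare unedited cells or cells carrying a functional in-frame allele have grown out. This is especially plausible if it began as a CRISPR pool. True reversion is much less likely.

To distinguish these, sequence a PCR product spanning the target site from the current culture, the earliest frozen stock and the parental line. Wild-type sequence appearing only in the current culture favors contamination, while an enriched in-frame allele points to an editing escapee. Deep amplicon sequencing can reveal rare cells in the early stock that Sanger would miss. STR profiling generally cannot separate a knockout from its own parent.

Replace the culture with an early vial, and confirm that ATG12–ATG5 and LC3-II are absent after two hours of starvation with 100 nM bafilomycin A1, alongside parental cells. If that stock is mixed too, isolate and validate single clones. From then on, handle the lines separately with their own medium bottles, limit passaging, and blot saved lysates to establish which experiments need repeating.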